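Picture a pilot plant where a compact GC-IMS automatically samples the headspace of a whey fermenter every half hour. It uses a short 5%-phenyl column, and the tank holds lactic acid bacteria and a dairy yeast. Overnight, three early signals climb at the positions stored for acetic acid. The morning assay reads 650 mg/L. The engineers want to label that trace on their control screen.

Above all, find out whether this analyser can see the acid in whey. Give it a similar ferment with little yeast and at least 650 mg/L, or add that much acid to early whey and match the morning sample's pH. If the signals neither appear nor grow, acid probably did not draw your trace.

Why bother, when the positions match? Dairy samples can hold about 700 mg/L without showing acid peaks, and ethyl acetate with diacetyl can supply all three lookalikes. Automatic sampling changes none of that. Experience is mixed across laboratories, however, and some instruments resolve these compounds or detect the acid well. So alongside that test, run each of the three as a separate standard. Run ethanol too, whose tails can last 100 seconds or longer at roughly 1.05 and 1.14 times the reactant ion drift time.

Suppose the acid fails. You then report it from the assay, tentatively rename only signals that match your aroma standards, and flag the overlap. Send a sample for GC-MS if you can. Diacetyl is the easiest to confirm, because a scan starting above m/z 47 misses the acid's strongest ions, 43 and 45, and the ester's main ion, 43.

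Now suppose your standards overlap. If the drift tube can take it, step from 60 to 140 °C with a mixture of 50 ppm acid and 0.1 ppm diacetyl. Warming shortens diacetyl's drift time relative to the acid, but it can leave one acid peak only to meet another. Cover the full range and look out for a mixed dimer. Take the coolest setting that separates cleanly, possibly near 120 °C, because heat adds noise and may bring no extra sensitivity. If your compact unit cannot get that hot, fit a polar column.

Finally, rerun the standards under your chosen conditions and confirm separation in late, ethanol-rich whey, giving ethyl acetate its own check.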